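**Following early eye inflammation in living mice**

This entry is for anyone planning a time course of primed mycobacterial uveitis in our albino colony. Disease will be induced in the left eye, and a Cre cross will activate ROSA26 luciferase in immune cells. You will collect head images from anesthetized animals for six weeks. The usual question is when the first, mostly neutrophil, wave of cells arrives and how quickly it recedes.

1. **Set up the cross with LysM-Cre (Lyz2-Cre).** This choice matters most. The neutrophil driver S100A8-Cre seems natural but produces no reliable acute contrast between eyes in live animals, so it can waste a cohort. Its exposed skin glows before induction and may obscure the eye. Alternatively, neutrophil oxidants and proteases may damage luciferase. The cause is unresolved, and LysM-Cre is the practical option in either case.

2. **Leave the right eye uninjected and include primed shams.** Give the shams 1 µl of PBS intravitreally, because two eyes can differ without uveitis.

3. **Image before induction, on days 2 and 7, and weekly afterward.** Contrast is modest and crests around day 2, so protect that booking. Wait ten minutes after injecting luciferin, then collect three or four exposures lasting three minutes each.

4. **Calculate (left eye flux / head fur flux) − (right eye flux / head fur flux).** Background is high and variable. This correction is adequate, although it has not been shown to beat alternatives, and it will not make S100A8-Cre usable.

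5. **Call the result a relative myeloid signal.** It is not calibrated to cell numbers, and monocytes and macrophages could supply much of it. Obtain the neutrophil share by Ly6G flow cytometry. Expect contrast to vanish by about five weeks even though low-grade disease remains.

6. **Pilot first if you want to retain S100A8-Cre or change to another one-eyed model.** Image several induced and sham mice at baseline and the expected myeloid peak, and confirm uveitis by optical coherence tomography. Require inflamed eyes to be consistently brighter after normalization, beyond baseline and sham differences. One or two bright eyes, or a glow after excision, do not qualify. The pilot tests detection and cannot tell you why a line fails. If your line falls short, pilot LysM-Cre, and if that also fails, move to flow cytometry.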